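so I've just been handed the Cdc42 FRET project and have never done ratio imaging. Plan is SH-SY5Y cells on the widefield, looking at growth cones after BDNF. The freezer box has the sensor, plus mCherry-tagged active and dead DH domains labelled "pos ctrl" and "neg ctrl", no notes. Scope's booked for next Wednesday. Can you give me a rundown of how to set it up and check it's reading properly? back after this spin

Use Wednesday to show that the sensor responds to controls, then try BDNF. First get the plasmid maps; I'm assuming a single-chain CFP/YFP sensor. Start differentiation now with 10 µM retinoic acid for about five days, which induces the BDNF receptor TrkB. Use laminin-coated glass dishes and transfect Monday or Tuesday.

Prepare sensor alone, sensor with each DH construct, and sensor with plain mCherry, plus untransfected and single-fluorophore dishes for background and bleed-through. Treat plain mCherry as your baseline. Even dead DH domains can raise Cdc42 activity, probably by displacing endogenous GEFs from myosin II, which can bind and inhibit them. That may not happen in every cell type, so check your "neg ctrl" against mCherry before relying on it.

Warm the scope to 37°C for two hours, and serum-starve cells for two to four hours in phenol red-free medium. With a 60x oil objective and 2x2 binning, excite CFP and collect both CFP and YFP emission. Start at 200 to 500 ms with low light, avoid saturation, and keep settings fixed. Choose modest expressers with growth cones at least three times background. Image every 20 to 30 seconds, taking five minutes of baseline and 20 minutes after 50 ng/ml BDNF or vehicle.

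In Fiji, correct uneven illumination, subtract background, align the channels, mask the cell, and divide FRET by CFP in 32-bit. For most sensors, higher means more active. A bright rim on one side with a dark rim opposite usually means misalignment or movement between exposures.

Across 15 to 20 cells per condition, active DH should clearly exceed mCherry, and vehicle traces should stay flat. If dead DH also reads high, that alone doesn't mean the sensor is broken. If nothing responds, bleach YFP and look for CFP brightening to confirm FRET. If only BDNF fails, check phospho-ERK after ten minutes to see whether the cells respond at all.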